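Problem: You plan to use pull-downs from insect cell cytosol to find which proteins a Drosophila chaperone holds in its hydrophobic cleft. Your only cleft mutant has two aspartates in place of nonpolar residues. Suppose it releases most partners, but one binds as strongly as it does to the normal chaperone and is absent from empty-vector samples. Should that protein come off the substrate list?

Build the lysine version of the same mutant before removing anything. One charge can leave a site-sensitive partner bound. Overexpressed human TRC40 holds golgin-84 normally with groove aspartates but poorly with lysines, and a fly chaperone could conceivably do likewise. Whether or not attraction to golgin-84's transmembrane histidine is responsible, the aspartate mutant alone gives the wrong impression, so test your protein regardless of its sequence.

Run empty vector, normal chaperone, aspartate mutant and lysine mutant side by side, using cytosol free of detergent and crosslinker. Blot for the protein, the bait and a known substrate that should fall with the aspartates. Divide each partner signal by its bait signal, then compare the mutants with the normal chaperone.

If both mutants retain the protein above background, a second binding surface becomes more plausible, and you should set the protein aside for mapping. If either mutant loses it, its binding is cleft-sensitive, and it stays on the candidate substrate list.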